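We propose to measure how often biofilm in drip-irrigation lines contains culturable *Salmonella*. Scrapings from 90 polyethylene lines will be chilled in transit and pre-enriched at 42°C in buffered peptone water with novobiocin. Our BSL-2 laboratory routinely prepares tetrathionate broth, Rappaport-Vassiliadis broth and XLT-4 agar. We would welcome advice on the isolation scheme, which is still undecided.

Reviewer's comment: You will be tempted to let one broth corroborate the other, but both impose strong selection, and methods with a common bias can be wrong in unison. Crystallography and structure prediction sometimes endorse the same incorrect protein shape, probably because both pick the same packing.

Cells intolerant of both broths would make contaminated lines look clean. This happens with surface water, possibly because of stress. I can only suspect it in biofilm.

In water samples, plating the pre-enrichment directly recovers *Salmonella* that both broths miss, so do not let two negatives close a case. Run both, and streak every pre-enrichment onto XLT-4 at transfer. Read after 24 and 48 hours at 37°C, and confirm suspects. Tally direct-only positives to learn whether biofilm is affected, and require all three routes to fail before reporting "not detected".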